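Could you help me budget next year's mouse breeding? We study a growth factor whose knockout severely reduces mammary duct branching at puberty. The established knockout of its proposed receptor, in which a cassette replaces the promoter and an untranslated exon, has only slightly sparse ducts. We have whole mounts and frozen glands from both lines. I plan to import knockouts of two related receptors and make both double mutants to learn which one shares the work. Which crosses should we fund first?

Fund a check of your existing receptor line first. Its coding exons survive, so another transcription start could produce enough receptor for nearly normal branching. You could spend a year breeding to explain a gap created by the allele. Even a worse double mutant would be ambiguous, since partial alleles can be enhanced from within their own pathway.

1. Blot your frozen pubertal glands beside wild type, using antibodies that cover the known isoforms. Include confirmed null tissue if you can, because a faint band may be cross-reactivity.
2. If protein remains or its absence is doubtful, obtain an allele lacking the coding region or an essential exon common to all isoforms. Verify that it eliminates the protein.
3. Compare that line, your old line, the growth factor knockout and wild type at matched ages. Record the fraction affected and the degree of branching loss. Confirm with an independent duct marker and a second null or rescue.

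Release the money for imports only if the verified null remains milder, and breed the doubles from it. If it matches the growth factor knockout, your gap needs no additional receptor. I cannot predict how much of the gap will close, so keep that part of the budget conditional.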